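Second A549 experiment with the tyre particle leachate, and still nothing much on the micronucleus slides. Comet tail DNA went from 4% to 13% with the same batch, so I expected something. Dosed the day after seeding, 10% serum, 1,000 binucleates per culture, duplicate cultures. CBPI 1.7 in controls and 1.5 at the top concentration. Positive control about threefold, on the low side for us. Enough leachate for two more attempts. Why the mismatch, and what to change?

Both results are probably right. The comet assay detects strand breaks and alkali-labile sites that are often repaired before division, and A549 cells have strong antioxidant defences, so 13% tail DNA needn't produce micronuclei. However, you could have missed a small effect, because your top concentration gave only about 29% cytostasis and the positive control was weakish.

Use the first attempt to strengthen the test. Seed thinly enough to avoid confluence and raise the concentration towards 55% cytostasis, a CBPI near 1.3, using concentrated medium and a matched blank if volume is limiting. Treat for 24 hours, wash, then give cytochalasin B for about 30 to 36 hours so delayed cells can divide. Make fresh positive control and score 2,000 binucleates per culture. If the comet exposure used less serum, match it as far as growth allows, since serum can bind leachate organics.

In parallel wells, run the comet at the end of treatment and after 4 and 24 hours of recovery. Damage that disappears without micronuclei supports repair, while damage confined to toxic concentrations suggests cytotoxicity, possibly from zinc.

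Keep the last attempt for an independent repeat. If both are negative with good controls, report DNA damage without detectable chromosome damage. Meanwhile, scoring another 1,000 binucleates per culture on your existing slides costs no leachate.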